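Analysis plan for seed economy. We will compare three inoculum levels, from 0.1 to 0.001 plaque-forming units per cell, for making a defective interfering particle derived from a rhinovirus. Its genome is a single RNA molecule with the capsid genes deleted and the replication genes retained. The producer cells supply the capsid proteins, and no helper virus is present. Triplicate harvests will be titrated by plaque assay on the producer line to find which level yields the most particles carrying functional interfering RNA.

The deletion sits on the same molecule as the replication genes, so every plaque requires the interfering RNA. Titers mislead when that RNA is a separate segment made dispensable by the producer cells, because particles without it can probably multiply after sparse seeding and still be counted. Here a particle without it has no genome and cannot multiply. We will therefore use plaque titer as the yield measure, compare mean log titers at each condition's peak with confidence intervals, and choose the smallest inoculum that gives an acceptable yield.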